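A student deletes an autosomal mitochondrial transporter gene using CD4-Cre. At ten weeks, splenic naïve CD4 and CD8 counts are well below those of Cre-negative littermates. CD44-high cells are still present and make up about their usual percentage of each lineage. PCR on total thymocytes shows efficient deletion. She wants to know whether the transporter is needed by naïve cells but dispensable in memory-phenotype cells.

**1. What should she suspect before calling the transporter dispensable?**

The remaining CD44-high cells may still have the gene. CD4-Cre misses under 1% of thymocytes, but when mutants dwindle, those cells can multiply, become CD44-high, and fill nearly a whole subset. Young age, normal percentages, and efficient thymic deletion do not exclude this.

**2. Which measurement settles the matter?**

She should sort naïve, CD62L+CD44+, and CD62L−CD44+ cells from both lineages and run genomic PCR for floxed and deleted alleles. Where both bands appear, qPCR gives the retained allele fraction, r = 2^(−ΔΔCt), with the floxed exon normalized to an unaffected locus and to Cre-negative floxed cells. A fraction between r and min(2r, 1) of the cells has an intact copy and must be subtracted from her mutant count.

**3. What would each outcome mean?**

If the CD44-high cells retain the gene, mutants have failed to persist or compete, and undeleted cells have replaced them. That says nothing about mutants becoming memory cells. If deletion is complete, memory-phenotype cells really can exist without the transporter.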